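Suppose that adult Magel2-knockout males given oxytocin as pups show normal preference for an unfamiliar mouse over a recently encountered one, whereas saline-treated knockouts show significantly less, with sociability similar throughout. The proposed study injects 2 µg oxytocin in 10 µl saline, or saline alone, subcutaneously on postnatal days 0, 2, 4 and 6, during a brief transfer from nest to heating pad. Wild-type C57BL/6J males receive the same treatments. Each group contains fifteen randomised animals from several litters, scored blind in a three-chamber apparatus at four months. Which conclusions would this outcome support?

Let's start with what the pups go through. Each is lifted from the nest, warmed and injected four times in its first week, and early experience can alter adult social behaviour. Could that create or mask a memory deficit? To explain our rescue, it would have to act differently in the two knockout groups, yet both get the same handling, separation, needle and volume. The transfers are also brief and warm, far milder than the hours of daily separation used to model early adversity. Knockouts might be unusually sensitive to handling, so we'd need uninjected animals to describe the undisturbed phenotype, but we don't need them to identify the effect of oxytocin.

Next, could the saline-treated knockouts simply be less interested in mice, or less willing to explore? That would have to be substantial to flatten their preference, and we'd expect it to show in the sociability phase too. Sociability is similar throughout, so the difference points to discriminating a new mouse from a familiar one. The wild-type groups give us the normal level under the same injections and show whether oxytocin raises preference in any mouse.

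So we can conclude that, under this protocol, Magel2-knockout males have reduced social novelty preference with intact sociability, consistent with impaired short-term social recognition, and that four neonatal doses of oxytocin bring that preference into the normal range at four months. Because oxytocin is cleared within hours at most, this is a lasting developmental effect. We can call the benefit specific to knockouts if the genotype-by-treatment interaction supports it. The result doesn't tell us where the peptide acts, whether the first week is the only effective window, or whether females would respond, but the rescue itself stands.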